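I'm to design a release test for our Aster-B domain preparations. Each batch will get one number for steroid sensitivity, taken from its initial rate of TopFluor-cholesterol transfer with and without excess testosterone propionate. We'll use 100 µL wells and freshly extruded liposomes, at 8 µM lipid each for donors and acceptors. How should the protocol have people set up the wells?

I'd be taking an early rate in a mixture where the inhibitor can move between phases. Until such a compound settles, activity reflects where it started as much as how well it binds.

If someone premixes this steroid with Aster, transfer will stall, for longer at higher doses, and then take off, probably as the liposomes relieve the protein of steroid. Their initial rate would overstate lasting inhibition, and identical batches could pass or fail according to who pipetted them.

So I'll specify the order: liposomes and steroid together for two minutes, then protein to 125 nM. That leaves almost no lag. Operators will record ten minutes at ten-second intervals and inspect the curve before taking a background-corrected slope. I'll set the acceptance range around partial inhibition, because that is all either order sustains.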